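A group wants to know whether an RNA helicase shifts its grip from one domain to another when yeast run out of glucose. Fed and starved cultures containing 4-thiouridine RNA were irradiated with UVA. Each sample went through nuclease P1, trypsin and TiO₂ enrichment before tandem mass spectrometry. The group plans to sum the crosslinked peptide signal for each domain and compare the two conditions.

Each sum includes only identified peptides, so first derive the masses they can carry.

P1 leaves a phosphate on the 5′ side of each nucleotide. For 4-thio-UMP, crosslinking expels H₂S, giving 340.0130 − 33.9877 = 306.0253 Da.

Stopping there assumes that nothing else happens. If digestion leaves a crosslinked dinucleotide, however, it holds both a terminal and a bridging phosphate. Losing the neighbouring nucleoside during handling or measurement would leave both behind, giving 306.0253 + 79.9663 = 385.9916 Da.

This route is unproven, but the product can outnumber every other adduct. It matches neither the monophosphate nor an intact dinucleotide, so a domain represented mainly by this form would appear barely to touch RNA.

It follows that both masses must be searched as cleavable adducts before summing. Tabulate their shares in each condition, since the balance may vary.

The arithmetic would also fit a phosphate on the peptide, which starvation could alter. Therefore, treat a parallel aliquot with lambda phosphatase. Expect the diphosphate to stay dominant while ordinary phosphopeptides decline, placing the extra phosphate on the nucleotide.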